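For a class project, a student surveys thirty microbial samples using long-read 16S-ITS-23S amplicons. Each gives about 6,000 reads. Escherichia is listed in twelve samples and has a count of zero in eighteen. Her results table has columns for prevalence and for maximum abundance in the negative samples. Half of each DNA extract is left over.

**Question 1. Can she enter 3/6,000, or 0.05%, as the maximum?**

No. That figure accounts only for sampling and must be divided by the organism's relative recovery, which may be almost nil. A genus holding 10% or more of a community can go unread, even when the workflow finds it in twelve other samples.

**Question 2. What would let her fill in that column?**

She should assay the leftover DNA with different primers, for example by V3–V4 sequencing, with known positives and extraction blanks. Detection well above the blanks exposes a false negative. If nothing appears, she enters that assay's validated limit as a proportion of 16S copies. Without retesting, she enters "not detected; abundance unknown" and the read count.

**Question 3. Is the prevalence of 40% necessarily wrong?**

No, but she should treat it as a minimum. Findings differ across laboratories, and the frequency of severe dropout is unknown. She can check by processing a mock community from start to finish and looking for every member, remembering that success vouches only for those strains.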